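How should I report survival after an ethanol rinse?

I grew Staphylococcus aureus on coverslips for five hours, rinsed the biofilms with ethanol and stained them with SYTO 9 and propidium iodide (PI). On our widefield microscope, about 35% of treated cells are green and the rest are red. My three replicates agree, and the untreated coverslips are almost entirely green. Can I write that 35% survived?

Usually green is scored as live, but SYTO 9 also binds the cell perimeter, where PI does not displace it. Damaged cells that have apparently lost their nucleic acids become PI-negative green rings, which widefield optics blur into healthy-looking dots.

Write "at most 35% of imaged cells survived, and at least 65% were damaged", unless extracellular PI staining is substantial. Other labs' results are mixed, so check your own green cells at higher resolution, ideally by structured illumination, and count hollow ones as damaged. Your replicates and control cannot exclude them.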